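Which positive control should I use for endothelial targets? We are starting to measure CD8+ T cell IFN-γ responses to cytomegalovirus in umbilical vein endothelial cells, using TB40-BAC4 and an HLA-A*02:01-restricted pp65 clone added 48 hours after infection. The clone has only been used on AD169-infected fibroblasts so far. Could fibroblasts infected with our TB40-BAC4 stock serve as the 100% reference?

That reference could be indistinguishable from uninfected cells. When such T cells first meet TB40-BAC4-infected fibroblasts at 48 hours, recognition can disappear, with or without IFN-γ pretreatment. US11 seems sufficient even though US2, US3 and US6 are missing. Success with AD169 is little reassurance, since its unusually abundant pp65 probably reaches HLA before evasion starts.

Give each cell type its own peptide-loaded reference and use (infected − uninfected) / (peptide-loaded − uninfected). Measure TB40-BAC4 supernatants without dilution, retain AD169 fibroblasts as a separate control, and verify infection by IE-1 staining. If your donors also carry HLA-C*07:02, add an IE-1 clone restricted by it. Its response, together with a working peptide control, would point to poor presentation as the reason for a missing pp65 signal.

Don't assume endothelial cells will share the loss. Even fibroblast results vary across labs, and clinical-like strains can trigger pp65 responses, for instance from engineered T cells co-cultured from infection onward. Run a pilot in both cell types with one stock, changing timing, dose and effectors in turn.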